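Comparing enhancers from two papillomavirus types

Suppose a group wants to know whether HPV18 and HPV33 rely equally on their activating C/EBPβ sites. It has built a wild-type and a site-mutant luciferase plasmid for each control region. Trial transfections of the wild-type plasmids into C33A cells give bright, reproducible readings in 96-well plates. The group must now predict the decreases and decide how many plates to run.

The effect of a binding-site mutation belongs to the cell as much as to the DNA. For both types, expect little or no decrease in C33A, compared with roughly fourfold in HeLa and up to about that in primary keratinocytes. Bright readings could thus lead to the false conclusion that neither enhancer uses its site. C33A's deficiency in BRM and BRG1 is a plausible but unproven cause.

Begin by running all four plasmids in HeLa and C33A, adding keratinocytes if available. Accept a host when a known activating-site mutant loses activity there. Induction by overexpressed C/EBPβ is insufficient, as it occurs even in C33A.

Titrate each reporter from 25 to 200 ng per well against a constant normalizer, and divide the mutant's area under the curve by that of its wild type. For each host, plan 8(s/d)² + 2 independent experiments, with s the pilot standard deviation of log2 ratios and d the log2 decrease sought.

Support is thin, especially for HPV33, and other groups' results vary, so confirm these expectations in your own stocks.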